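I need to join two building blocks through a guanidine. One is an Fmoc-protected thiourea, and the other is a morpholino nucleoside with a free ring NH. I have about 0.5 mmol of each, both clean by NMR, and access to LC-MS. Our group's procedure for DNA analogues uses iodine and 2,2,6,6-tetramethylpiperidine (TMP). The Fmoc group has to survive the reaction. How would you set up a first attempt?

Keep the iodine, but replace TMP with a large excess of N-ethylmorpholine (NEM). Iodine and base turn the thiourea into a carbodiimide. TMP is a secondary amine and, despite its bulk, competes with your morpholino NH for that intermediate, so its adducts become the major side products. Using less leaves the competitor present. NEM is tertiary and cannot form a stable adduct, and an excess improves the yield without removing Fmoc.

As a starting point, dissolve 0.11 mmol of amine in 2–4 mL of dry dichloromethane. Add 30 mg of iodine, then 127–253 µL of NEM (10–20 equivalents), and finally 0.10 mmol of thiourea. Stir at room temperature until the thiourea is consumed, sampling at 15, 30 and 60 minutes. Evaporate, extract with ethyl acetate, wash with aqueous thiosulfate, concentrate and purify.

Confirm a neutral mass of thiourea + amine − 33.99 Da, because consumption alone does not prove coupling. The evidence covers only thymine and adenine monomers, so pilot your pair with 5, 10 and 20 equivalents of NEM and use the loading where the yield levels off.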